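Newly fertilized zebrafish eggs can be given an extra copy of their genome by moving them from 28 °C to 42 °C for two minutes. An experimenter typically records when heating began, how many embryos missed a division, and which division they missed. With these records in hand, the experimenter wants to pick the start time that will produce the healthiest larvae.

Consider the two things heat does. It prevents the second centrosome duplication without stopping DNA replication, so a cleavage fails and the genome doubles. It also injures the embryo. Therefore:

P(healthy and stalled) = P(clean stall) × P(healthy, given a clean stall).

The records describe only the first term. Early and late shocks both cause stalls, but the second term varies with the stage heated. It is low while pronuclei converge, highest in the roughly two minutes between fusion and prophase, and low again as mitosis begins, with a weaker recovery near metaphase. The best start is thus about 18 minutes, between the customary 13 and 22. Interpolating between those times cannot reveal it.

The size of the benefit is uncertain and local timing can drift, so check both. Stain unheated embryos to find when fusion ends, then shock siblings every two minutes around it across several clutches. Retain both one-cell and two-cell stalls. Compare next-day morphology and, for gynogenetic diploids, swim bladders at five to seven days, counting per stalled embryo and per treated egg.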